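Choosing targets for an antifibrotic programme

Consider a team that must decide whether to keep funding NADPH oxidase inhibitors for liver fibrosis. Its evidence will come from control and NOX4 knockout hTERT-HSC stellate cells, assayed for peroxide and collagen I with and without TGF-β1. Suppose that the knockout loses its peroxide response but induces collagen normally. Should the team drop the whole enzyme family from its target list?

Dropping the family would be premature. In these cells, NOX1 sustains activation after NOX4 loss without becoming more abundant, and edited pools have higher resting H₂O₂. Because laboratories report differing outcomes, the team should check its own cultures. Compare H₂O₂ per milligram of protein per hour between genotypes, since scaling each to its own vehicle conceals the baseline. Then repeat the stimulation in both genotypes with scrambled or NOX1 siRNA, confirming protein loss. If only combined depletion impairs collagen induction, keep the programme and evaluate the two oxidases as a joint target.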